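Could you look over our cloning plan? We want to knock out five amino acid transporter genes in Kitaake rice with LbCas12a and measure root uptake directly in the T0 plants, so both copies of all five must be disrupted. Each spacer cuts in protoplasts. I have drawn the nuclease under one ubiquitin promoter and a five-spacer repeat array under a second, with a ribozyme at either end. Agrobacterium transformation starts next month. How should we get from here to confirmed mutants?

First, rebuild the guide cassette so that every crRNA has its own hammerhead and HDV ribozymes, and keep its separate ubiquitin promoter. Although Cas12a can process arrays, a compact array with only terminal ribozymes can edit poorly in stable rice lines, even from a strong promoter. Expect a minority of plants from your present design to be biallelic everywhere. Combining a dedicated Pol II cassette with individual ribozymes can bring biallelic editing close to complete for a handful of genes. Neither feature is enough alone, and the reason is unknown.

1. Clone five hammerhead-crRNA-HDV units and join them in tandem by Golden Gate assembly.
2. Put them behind maize ubiquitin, with LbCas12a in its own strong Pol II cassette. Do not substitute a single U6 promoter, which tends to perform badly with long guide transcripts.
3. Only if size forces it, put the nuclease and an array ending in an extra direct repeat on one transcript, and accept fewer complete knockouts.
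4. Check the design in your hands. The ranking rests on few guide sets, with rice callus at 32 °C, and results from other labs are mixed. Compare it with your original using identical spacers and at least 30 independent lines each. A three-line pilot reveals only gross failure.
5. Score every site as wild type, monoallelic, biallelic or chimeric, confirming restriction assays by amplicon sequencing. Rank the constructs by f, the observed fraction of lines biallelic at all five sites.
6. Generate at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one fully biallelic plant. If f were 0.6, that would be four lines, whereas 0.1 would require 29. Your uptake assays will need more for replication.

If one site lags, suspect its guide before its position in the cassette. Expect lower rates if you later add many more targets.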